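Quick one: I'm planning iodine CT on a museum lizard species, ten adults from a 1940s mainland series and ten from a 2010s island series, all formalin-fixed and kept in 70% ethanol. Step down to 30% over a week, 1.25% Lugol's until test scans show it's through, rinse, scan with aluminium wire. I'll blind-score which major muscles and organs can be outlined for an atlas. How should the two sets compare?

The obvious question is whether an extra seventy years in ethanol has spoiled the mainland animals. Formalin cross-links the proteins that hold muscles and organs together, and 70% ethanol keeps that framework stable for many decades. Ethanol does extract lipid and cause some shrinkage, but much of that happens early, so your 2010s animals will have been through it too. Iodine still binds well to fixed muscle and viscera, and the paler connective tissue between muscles still marks their boundaries.

For age to change your scores, those boundaries would have to be lost, as happens when a specimen rots before fixation or dries out in its jar. Nothing you describe suggests either. Slightly thinner muscles or weaker contrast in fatty tissue could affect volume or intensity measurements, but you are only asking whether large structures can be outlined. The gradual step down limits osmotic stress, and staining until test scans show full penetration takes care of differences in uptake rate.

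I'd expect the two sets to score about the same. The major jaw, trunk and limb muscles, along with the heart, liver, lungs and gut, should be traceable in most or all animals from both series. The older ones may look a little more shrunken, and the odd individual in either set may be poor, but both should give you good atlas material.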